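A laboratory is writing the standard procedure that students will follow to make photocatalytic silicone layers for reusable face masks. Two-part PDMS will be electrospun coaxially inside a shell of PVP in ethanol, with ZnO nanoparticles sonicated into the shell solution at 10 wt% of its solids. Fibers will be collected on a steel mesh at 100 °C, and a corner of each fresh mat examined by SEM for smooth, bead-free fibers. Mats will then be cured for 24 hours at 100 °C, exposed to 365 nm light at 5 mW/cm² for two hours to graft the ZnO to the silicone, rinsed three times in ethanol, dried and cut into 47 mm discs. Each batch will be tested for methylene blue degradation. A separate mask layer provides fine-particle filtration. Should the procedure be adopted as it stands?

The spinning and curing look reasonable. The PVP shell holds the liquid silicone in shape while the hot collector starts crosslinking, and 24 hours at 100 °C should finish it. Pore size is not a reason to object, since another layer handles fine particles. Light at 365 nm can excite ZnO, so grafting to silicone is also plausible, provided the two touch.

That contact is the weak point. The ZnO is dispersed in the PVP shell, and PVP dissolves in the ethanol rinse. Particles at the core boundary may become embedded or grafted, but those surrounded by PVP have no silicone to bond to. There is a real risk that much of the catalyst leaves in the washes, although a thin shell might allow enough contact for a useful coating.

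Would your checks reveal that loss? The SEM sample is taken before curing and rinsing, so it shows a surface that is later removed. Could a disc pass everything and still be useless in a mask? One with no open pores could, since it would have looked fibrous when fresh and could still bleach dye. Your other layer takes over filtration, but the wearer has to breathe through this one too.

Reasoning shows me that gap, but gives me no cause to expect the pores to close. It took experiment to show that they do, and the evidence so far is limited. Mats spun with ZnO in the PVP can emerge from curing and rinsing as almost impermeable films that remain photocatalytic. Why the particles have this effect is unsettled. Pushing air through one fully washed disc would reveal it.

I would not adopt the procedure. Leave ZnO out of the shell, and complete the cure and three ethanol rinses first. Then, for each 100 mg of membrane, use 14 mg of ZnO in 40 mL of isopropanol, give the immersed mat your two-hour UV exposure, rinse and dry. This usually keeps the network open, and it also lets the particles touch bare silicone. Release a batch only if finished discs pass at least about 80 litres of air per square metre per second at 100 Pa and degrade dye faster than an illuminated disc without ZnO.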